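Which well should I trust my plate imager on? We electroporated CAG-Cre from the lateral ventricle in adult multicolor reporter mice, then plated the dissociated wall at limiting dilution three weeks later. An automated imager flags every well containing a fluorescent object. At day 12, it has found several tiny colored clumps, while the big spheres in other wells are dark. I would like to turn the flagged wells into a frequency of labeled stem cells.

This pattern arises because plasmid delivered from the adult ventricle mostly enters the ependymal layer. Those cells form transient clusters of 5-10 cells, while real spheres grow from a lineage that the plasmid essentially misses. A ubiquitous promoter, extra colors and limiting dilution do not change which cells received DNA, so your flags would give a false stem cell frequency.

Set a size gate that excludes such clusters before rescoring, tally them separately, and passage apparent positives. Expect the clumps to disappear on passaging, or largely by four weeks if left alone. If none of N full-sized spheres is colored, report an approximate 95% upper bound of 3/N on the labeled fraction, ignoring variation between mice.

To get colored spheres, cross your reporter to GFAP-CreERT2 and give tamoxifen, bearing in mind that deeper astrocytes also recombine. The evidence comes from just one electroporation protocol, so check yours with about three mice per method. Use tamoxifen as the positive control, and verify plasmid delivery in sections from parallel animals.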